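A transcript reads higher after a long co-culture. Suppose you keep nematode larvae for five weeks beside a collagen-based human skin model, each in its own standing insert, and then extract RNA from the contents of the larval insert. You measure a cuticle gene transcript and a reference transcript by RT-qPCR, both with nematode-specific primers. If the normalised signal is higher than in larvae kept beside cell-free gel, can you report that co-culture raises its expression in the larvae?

Yes. Assign the signal to the larvae and use ordinary relative quantification.

The reason you might hesitate is that larvae sharing a well with this kind of skin model for weeks can become covered in cells and matrix, even in their own insert. Laboratories differ in what they find, so you should check your own setup whenever a claim depends on separation. That applies to calling an effect contact-independent, or to crediting the larvae with a gain in total DNA or collagen.

Here, both primer pairs are specific to the nematode. Human cells cannot supply either transcript, so they cannot add to the target or to the reference. Any human RNA in the extract would dilute both larval transcripts together, leaving their ratio intact. Your claim is also simply that co-culture changes expression, which holds whether or not contact is involved.

Work through the analysis as usual.

1. Confirm that the no-template and no-reverse-transcriptase controls are clean, and that each primer pair gives a single product.
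2. Confirm, as for any qPCR, that the reference is stable across conditions and that both reactions approximately double their product each cycle.
3. Average the technical replicates for each culture well.
4. For each well, calculate ΔCt = Ct(target) − Ct(reference).
5. Calculate ΔΔCt = mean ΔCt(co-culture) − mean ΔCt(control).
6. Convert this to a fold change with 2^(−ΔΔCt).
7. Compare the groups statistically on their ΔCt values, using independent cultures as the replicates, and give a confidence interval.

This question does not call for labelled skin cells or a different culture layout, because the primers already identify where the signal comes from. Report the fold change as a change in larval expression caused by co-culture.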